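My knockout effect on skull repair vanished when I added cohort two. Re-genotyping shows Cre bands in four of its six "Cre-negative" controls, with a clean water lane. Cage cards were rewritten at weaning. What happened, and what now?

Most likely mice or cards were mixed up at weaning, putting knockouts in your control group and diluting the effect. The original PCR could also have missed Cre, especially without an internal control. Contamination is less likely, although a clean water lane only clears the reagents and doesn't exclude carryover from punches or extraction. The knockout effect is unresolved until you know which mouse is which.

I would work through it in this order:

- Take fresh tissue from every animal in both cohorts, including the supposed knockouts, since swaps run both ways. Use clean tools and coded samples. For dead mice, use the analyzed specimen itself. Paraffin curls can work with amplicons under about 200 bp, though acid decalcification may defeat this.
- Run Cre with an internal control, plus the floxed allele. Include known positive and negative tissue and an extraction blank.
- Test for the recombined allele or protein loss in tissue where your driver is active. This shows which mice really are knockouts, and a deleted allele in a Cre-negative mouse points to germline recombination.
- Compare ear marks, sex, birth dates and litter sizes with the breeding, original genotyping and surgery records.

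If some supposed knockouts lack Cre, a swap is nearly certain. If all have it and the four controls remain positive, look for failed reactions on the original gel or a copying error. If fresh samples from those four are negative, the repeat was contaminated, and you should compare the cohorts for age, sex, surgeon and scan settings, allowing that the first result may have been chance.

Reassign animals on verified genotype alone, deciding the rule before looking at outcomes, and exclude any you can't identify. With an inducible Cre, confirm tamoxifen history too. Reanalyze with cohort as a factor and report the correction.

You may have only two controls left in cohort two, so plan a third with littermates, permanently marked at biopsy and genotyped again at harvest.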